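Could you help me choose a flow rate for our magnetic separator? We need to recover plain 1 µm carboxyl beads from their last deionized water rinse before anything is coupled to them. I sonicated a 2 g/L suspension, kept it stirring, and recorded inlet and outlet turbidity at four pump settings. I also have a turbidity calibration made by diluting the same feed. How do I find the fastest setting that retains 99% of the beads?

Outlet turbidity comes from light scattered by beads that escape the magnet, and it tracks their mass as long as particle size stays constant. That condition can fail with RNA-loaded oligo(dT) beads, which can form clusters several micrometres across within minutes in stirred water, although they stay nearly single in high-salt buffer containing SDS. The links probably involve RNA.

Your beads have a plain carboxyl surface, and such beads stay dispersed in water. They are also the very material you want to recover, in the liquid you will use, so the ordinary analysis applies.

1. Subtract the water blank and convert turbidity to concentration with your calibration.
2. Discard the initial readings taken while feed was displacing clean liquid from the separator.
3. Calculate capture as 1 − c_out/c_in, and plot it against the bead mass fed at each setting.
4. Sum the escaped mass over your intended batch volume.

Choose the fastest setting at which that loss remains below 1% of the mass fed.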